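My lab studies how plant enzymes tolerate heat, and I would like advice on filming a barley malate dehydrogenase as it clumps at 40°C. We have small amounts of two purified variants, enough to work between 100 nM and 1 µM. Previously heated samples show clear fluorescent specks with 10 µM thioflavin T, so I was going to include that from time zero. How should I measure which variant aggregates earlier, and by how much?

The most important change is to start at 1 µM thioflavin T for both variants at every protein concentration. An amount that stains finished particles well can interfere with their formation. Dilute full-length p53 can be inhibited by 10 µM, possibly because dye binds the assembling species, and you could likewise underestimate aggregation. You do not need a molar excess. However, the 1 µM starting value rests on that one protein, so check it for your enzyme.

1. Filter the dye stock, then determine its concentration by absorbance.
2. At the lowest enzyme concentration that aggregates measurably, incubate parallel reactions with 0, 0.5, 1, 5 and 10 µM dye. Bring them all to 10 µM just before the final images, since unequal staining could conceal inhibition. Compare particle numbers, areas and intensities. Adopt the lowest level that allows live detection and agrees with the sample grown without dye.
3. If the specks are faint, improve the imaging first. Average about 50 frames of 50 ms and apply a bandpass filter to locate particles. For each particle, sum (I − B)/B over its pixels, where I is pixel intensity and B is background.
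4. Run the reactions on the microscope, because sticky aggregates transfer poorly. Place droplets of about 30 µL in a sealed, humidified glass-bottomed chamber, clear of the walls, and return to the same fields.
5. Choose the duration from a pilot lasting up to 72 hours. Dilute samples may need many hours before the variants separate. Then compare their counts over time.
6. Measure the enzyme remaining in solution before translating fluorescence into mass. Aggregated concentration equals initial concentration minus soluble concentration. Specks seen below the solubility limit may be soluble oligomers, so keep them out of fits to mature aggregates.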